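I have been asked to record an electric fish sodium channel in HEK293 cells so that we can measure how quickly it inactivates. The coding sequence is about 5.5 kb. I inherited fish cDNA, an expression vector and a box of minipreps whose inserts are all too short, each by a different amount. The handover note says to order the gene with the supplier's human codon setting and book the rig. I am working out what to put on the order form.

Inserts of assorted lengths suggest that E. coli is rearranging this gene. Human codon optimization aims at expression, so it could preserve whatever causes the trouble, and I might pay for a second unstable plasmid. I will ask for DNA that is as unlike the fish sequence as possible while encoding the same protein.

My reference must come from directly sequenced PCR products of the cDNA, since I cannot trust those minipreps. At each position I will take the synonymous codon with the most changed bases, then remove new repeats, promoter-like motifs, extreme GC content and runs of rare codons. Identity is matching bases divided by coding length. No safe cutoff is known, so I want the lowest practical value. After checking the translation, I will order with automatic optimization switched off.

The support for this comes from limited experience with frog channels, so I must test it on mine. I will digest and fully sequence every transfection preparation, confirm that it survives regrowth, and record alongside mock-transfected cells.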